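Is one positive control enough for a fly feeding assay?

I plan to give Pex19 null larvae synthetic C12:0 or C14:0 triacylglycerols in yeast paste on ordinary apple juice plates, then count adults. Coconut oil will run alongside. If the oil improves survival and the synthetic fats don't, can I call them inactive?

Best answer: No. Ordinary plates contain the antifungal nipagin, which conceals the survival benefit of those two synthetic fats in your mutant. Coconut oil works with nipagin present, so that control cannot alert you. Leave the antifungal out of the agar and the synthetic fats rescue too.

On that same agar, keep the oil, add unsupplemented mutants as your baseline, and feed healthy larvae each diet to catch any harm. Pour nipagin-free plates for your very first run, and judge the fats on those.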